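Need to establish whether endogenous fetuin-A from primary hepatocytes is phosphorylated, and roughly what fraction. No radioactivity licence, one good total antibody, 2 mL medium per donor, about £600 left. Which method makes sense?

I'd use Phos-tag SDS-PAGE and blot with your total antibody, comparing samples with and without phosphatase. Phosphorylated forms run more slowly, so one blot gives both the evidence and an approximate fraction. The acrylamide reagent, lambda phosphatase and PNGase F should roughly fit your budget in small packs, but get quotes first.

Fetuin-A is abundantly secreted, so check 10 to 20 µL of medium on an ordinary blot. Serum-free medium is best, because FBS is rich in bovine fetuin. If yours contains serum, test unused medium for cross-reactivity, and immunoprecipitate if albumin distorts the lanes.

Concentrate about 500 µL on a 10 kDa spin filter and exchange into Tris or HEPES, since phosphate and EDTA interfere. Freeze the rest in aliquots. Remove N-glycans with PNGase F in a phosphate-free buffer to reduce glycoform spread, then split the sample. Treat half with about 400 units of lambda phosphatase plus 1 mM manganese for an hour at 30 °C, and mock-treat the other half.

Start with an 8% gel containing 50 µM Phos-tag and 100 µM manganese chloride, optimising on one donor. Wash it three times for ten minutes in transfer buffer with 10 mM EDTA, then once without, or transfer will be poor. Run the same samples on an ordinary gel to reveal any remaining glycoforms or cleavage.

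Slower bands that collapse with phosphatase are phosphorylated. Divide their signal by the lane total, using two or three loadings to stay in the linear range. Similar totals in treated and mock lanes reassure you that transfer and antibody binding are comparable.

If separation is poor, try zinc Phos-tag in a neutral Bis-Tris gel, which uses the same reagent. Immunoprecipitation followed by Pro-Q Diamond staining is a fallback for a yes or no, while mass spec is better for identifying sites, although measuring occupancy across donors would probably exceed £600.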